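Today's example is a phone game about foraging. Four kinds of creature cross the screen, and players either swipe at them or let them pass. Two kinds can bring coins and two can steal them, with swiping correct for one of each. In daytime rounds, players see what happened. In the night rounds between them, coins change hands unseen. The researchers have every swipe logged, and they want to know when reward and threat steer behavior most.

You might bet on daytime, when the coins are visible. Bet on night. Without feedback, people tend to hold back mainly on threat cues, so measured Pavlovian bias can grow by something like two fifths while total accuracy rises. That estimate is tentative, so test it. For each round type, subtract the swipe rate for thieves from the rate for coin bringers, and double it. Then look at all four creatures individually. Players may feel less control at night, or they may just be warier, and this score cannot tell you which.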